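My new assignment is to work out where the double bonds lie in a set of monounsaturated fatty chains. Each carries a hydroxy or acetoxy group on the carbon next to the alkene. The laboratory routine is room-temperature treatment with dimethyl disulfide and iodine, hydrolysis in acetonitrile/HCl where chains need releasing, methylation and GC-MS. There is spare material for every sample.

The natural first move is to find a product 94 mass units heavier and read the cleavage between its sulfurs. That suits isolated double bonds, but my chains have allylic oxygen.

The acetates will barely react overnight. Even after four days, they should give mainly two isomeric mono(methylthio) alkenes, with only about a quarter tris(methylthio) material. The alcohols do give mostly the normal adduct within a day, but our acid step destroys it and leaves chiefly thioethers.

I should therefore search 12 below each acetate's mass, or 30 above each alcohol's, with tris products another 94 higher. Calling the masses on either side of the three-carbon allylic unit R and R′, I'll assign thioethers from 86 + R and 86 + R′, checking across peaks for coelution.

This locates only the unit. To orient it, I'll hydrogenate unhydrolyzed material over Adams' catalyst, acetylate, methylate and find the oxygen by alpha cleavage. The original alkene joins the two remaining carbons.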